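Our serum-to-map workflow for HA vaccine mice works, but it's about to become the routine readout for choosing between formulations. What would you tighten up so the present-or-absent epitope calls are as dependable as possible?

I'd put most of the effort into measuring your detection limit, because "absent" is the fragile call. Spike known head and stem monoclonal Fabs into naive mouse Fab in a threefold dilution series, including one modest-affinity binder, and run the whole workflow. Then include a near-limit sample, a reference immune pool and a naive control in every batch.

Next, fix the inputs. Use one aliquoted HA lot, confirm digestion on a gel, and hold the Fab-to-HA ratio, concentrations, incubation, SEC fractions and time to staining constant. Measure each sample's HA-binding titer too, since a formulation that simply raises titer will reveal more sites and look broader. If the immunogen has a trimerization tag, use a different one on the probe.

Standardize the processing with equal particle counts, say 100,000 after cleaning, an unliganded starting model and the same focused classification at every site. Write down the calling rule beforehand: for example, Fab-shaped density at a plausible angle, recovered in both independently processed halves of the data. Have two people score blind as detected, not detected or indeterminate, and repeat any batch whose controls fail. Also record the monomer fraction and check later SEC fractions, because head-interface antibodies can split trimers and disappear from your analysis.

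For choosing formulations, replicate animals matter more than extra particles. Map individual mice where volume allows, since one strong responder can dominate a pool, and otherwise use at least three independent pools per group. Even eight to ten mice per group will only resolve large differences in responder frequency. Spread the formulations across digestion and microscope days, and treat Fab occupancy as semiquantitative.

Before going live, run about six archived sera three times each, blinded and starting from digestion, to see which calls flip. Whenever a decision hinges on one epitope, confirm it by competition BLI or an epitope-knockout ELISA, reserving 20 µL of each serum for that purpose.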